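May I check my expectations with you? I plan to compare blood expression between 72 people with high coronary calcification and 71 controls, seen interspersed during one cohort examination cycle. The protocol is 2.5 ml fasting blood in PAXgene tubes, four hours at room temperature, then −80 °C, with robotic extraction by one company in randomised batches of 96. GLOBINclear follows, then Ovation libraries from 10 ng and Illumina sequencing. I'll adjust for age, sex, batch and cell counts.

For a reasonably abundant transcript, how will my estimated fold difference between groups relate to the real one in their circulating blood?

Suppose your fold difference turned out wrong even though batches were balanced and the libraries looked good. Working backwards, the culprit would have to act differently on the two groups, probably before extraction was randomised. The obvious candidate is RNA deterioration during collection or storage, which batch adjustment would not repair.

For that to happen, one group's tubes would need systematically different handling or storage times. Your participants are interspersed within one examination cycle, all fasting and following the same protocol. PAXgene lyses cells and stabilises RNA on mixing, and four hours at room temperature is a normal part of that process. Calcification is also very unlikely to alter RNA survival in the reagent. Variation in integrity or purity should therefore add scatter with little group bias, which you can confirm from the integrity scores.

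Globin depletion and amplification from 10 ng are the other candidates, since both favour some transcripts over others. However, you are comparing the same transcript between groups, so its recovery factor largely cancels. A reasonably abundant transcript also supplies enough starting molecules to make random losses small.

Your estimate should therefore track the real fold difference in circulating blood, in direction and approximate size, within sampling error. It describes relative abundance at comparable age, sex and cell counts, so any difference due purely to the measured cell proportions will be removed by design. I would proceed as planned.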